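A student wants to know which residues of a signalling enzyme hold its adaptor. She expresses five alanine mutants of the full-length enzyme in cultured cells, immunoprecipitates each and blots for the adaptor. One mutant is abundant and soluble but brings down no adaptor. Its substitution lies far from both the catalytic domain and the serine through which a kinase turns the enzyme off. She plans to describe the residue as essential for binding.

**1. Which constructs must she add first?**
She must remake wild type and every mutant with the inhibitory serine changed to alanine. A substitution can raise phosphorylation at that distant serine and abolish binding without removing any contact.

**2. What should she measure?**
She should run both sets together and divide adaptor and inhibitory-site phosphorylation signals by precipitated enzyme. Singles are compared with wild type, and doubles with the serine mutant.

**3. What would overturn her conclusion?**
If phosphorylation rises and the double mutant regains binding, the residue is dispensable and probably acts through regulation.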